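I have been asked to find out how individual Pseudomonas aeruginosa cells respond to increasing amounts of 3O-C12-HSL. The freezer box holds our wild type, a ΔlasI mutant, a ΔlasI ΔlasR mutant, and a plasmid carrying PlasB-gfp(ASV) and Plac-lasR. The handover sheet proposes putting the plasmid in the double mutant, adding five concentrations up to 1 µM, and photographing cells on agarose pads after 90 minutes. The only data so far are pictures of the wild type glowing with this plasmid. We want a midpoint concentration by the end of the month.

My first concern is where LasR will come from. The double mutant depends entirely on Plac-lasR, which can supply no detectable activity in this species, even without LacI. The wild type has its own receptor, so its glow cannot vouch for the cassette. I could spend the month photographing dark cells.

I will work in this order.

1. I will put the reporter in both mutants and give each either solvent or 1 µM signal for about six hours. My default host is ΔlasI. If it alone responds, I will treat LasR as chromosomally supplied. Using the double mutant would then require lasR under a promoter validated in our strain, followed by the same test.

2. I will move induced cells into buffer without nutrients or signal and fit F(t) = A·exp(−kt) + background. The half-life, ln(2)/k, could be around six hours despite the ASV tag. With growth rate µ and constant production, the half-time to steady state is ln(2)/(k + µ). Resetting can take longer still, so I will start each run with uninduced exponential cells.

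3. I will run a solvent control and half-log steps from 1 nM to at least 10 µM. Sensitivity varies widely between setups, and 1 µM might still be on the slope. Once I see a plateau, I will add closely spaced doses around the midpoint.

4. I will image for at least six hours and choose the endpoint using both low and high doses. Weakly induced cells turn on later, so a 90-minute picture would understate sensitivity.

5. I will report intensity as well as fraction ON, which saturates sooner. I will also measure growth at each dose because it changes GFP dilution.

The receptor and timing evidence is narrow, and results differ between labs. Steps 1 and 2 will tell me what holds for our strain.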